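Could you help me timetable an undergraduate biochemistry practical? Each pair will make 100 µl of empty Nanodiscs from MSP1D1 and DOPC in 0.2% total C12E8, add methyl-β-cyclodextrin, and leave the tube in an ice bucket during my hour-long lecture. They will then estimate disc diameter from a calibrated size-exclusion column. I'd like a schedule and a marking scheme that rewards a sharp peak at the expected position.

Move the assembly to a 30 °C block before writing the marking scheme. With this detergent and cyclodextrin, cold DOPC mixtures give fewer, less uniform discs, although the lipid is still fluid. After ten minutes the peak is lower, broader and earlier, so careful students could overestimate the diameter and lose marks. Don't count on the lecture hour to compensate, since even a long wait at 20 °C does no better than ten minutes at 30 °C.

Give the class this schedule.

1. Mix 33 DOPC per MSP1D1, and prewarm for 5 minutes at 30 °C.
2. Calculate the detergent concentration as 18.6 × 0.2 = 3.72 mM. Add equimolar cyclodextrin, which is 3.7 µl of 100 mM stock, and mix at once. Adding excess lowers the yield.
3. Incubate for 10 minutes at 30 °C.
4. Spin at 100,000 × g for 20 minutes, then run the column without detergent, both at 4 °C.

Lecture during the spin and column runs. Base the marking scheme on a reference trace that you prepare by the same warm procedure.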